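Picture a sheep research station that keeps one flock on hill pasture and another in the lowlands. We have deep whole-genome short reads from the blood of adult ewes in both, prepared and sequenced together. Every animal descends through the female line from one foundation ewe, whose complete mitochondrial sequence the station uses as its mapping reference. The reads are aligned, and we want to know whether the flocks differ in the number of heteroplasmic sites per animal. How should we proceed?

Count the mixed sites in the alignments you already have, and compare the flocks directly. Use deduplicated, properly paired primary alignments with mapping quality above 30. Require base quality of at least 20, depth of at least five and a minor allele fraction of at least 0.15, then apply a rank test to the coding-region counts.

When would that be unsafe? If some animals belong to a deep maternal lineage far from the reference, their apparent heteroplasmy can be substantially inflated, even with those filters and plenty of depth. You would then remap each animal to a reference from its own lineage before counting anything. Sheep do have divergent haplogroups, so it is reasonable to ask.

But look at the pedigree. Both flocks inherited their mitochondria from the very ewe that supplied the reference. They are already matched to it, and a second reference would have nothing to correct.

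Keep your ordinary cautions. Nuclear copies of mitochondrial DNA and contamination can still produce mixed calls, so inspect extreme animals and report the comparison with and without them.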